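A blot after AKT inhibitor treatment is meant to confirm that the drug worked. Long exposure to ATP-competitive inhibitors can lower total AKT, though, for reasons nobody knows. Dividing the phosphorylated band by that total then inflates the answer.

I read much the same about CHIR99021, which can inexplicably deplete its target, GSK3β. A rule demanding equal total protein in every lane throws out properly treated cells. In both cases, the treatment alters the supposed constant, and the parts need measuring separately.

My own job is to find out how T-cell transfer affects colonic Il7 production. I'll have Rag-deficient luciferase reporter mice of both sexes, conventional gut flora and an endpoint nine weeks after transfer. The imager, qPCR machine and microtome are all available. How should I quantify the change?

My instinct is Il7/β-actin, but actin would be my total kinase. Much of it comes from the IL-7-producing epithelium, whose overgrowth recedes after transfer. Target and reference would leave together, and I'd miss the lost output. Switching loading controls rescues the blots, but here I need cell numbers.

Restored T cells can lower reporter light while raising Il7/β-actin: imaging sees the epithelial loss, normalization largely cancels it, and IL-7 consumption apparently relieves the gene's repression. Since other labs get mixed results, I'll verify this. I'll image each excised colon, run qPCR and count producers per crypt. The fold change in light over that in producer number should track the ratio's direction.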